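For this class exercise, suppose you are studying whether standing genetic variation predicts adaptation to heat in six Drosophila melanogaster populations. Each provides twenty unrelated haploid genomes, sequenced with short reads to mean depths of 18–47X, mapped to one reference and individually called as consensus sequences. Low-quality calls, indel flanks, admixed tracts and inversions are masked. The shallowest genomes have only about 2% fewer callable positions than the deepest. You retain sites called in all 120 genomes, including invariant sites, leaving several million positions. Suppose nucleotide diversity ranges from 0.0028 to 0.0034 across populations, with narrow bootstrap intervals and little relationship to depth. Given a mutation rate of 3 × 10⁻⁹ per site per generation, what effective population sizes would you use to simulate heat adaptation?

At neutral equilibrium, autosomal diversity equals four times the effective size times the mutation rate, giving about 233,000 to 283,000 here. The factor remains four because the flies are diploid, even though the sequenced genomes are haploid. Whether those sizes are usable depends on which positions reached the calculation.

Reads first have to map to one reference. Those that differ from it map less well, and masked indel flanks tend to lie in variable sequence, so calls should fail most often where genomes differ. Requiring a call in all 120 gives each such site 120 chances to be removed. The survivors are probably enriched for conserved, reference-like sequence. Including invariant sites does not make them representative, and the bootstrap only resamples them.

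The weak relationship with depth is also less reassuring than it appears. A shallow genome has fewer reads to spare at divergent positions, and those are the positions the filter discards. Even a 2% loss could contain a substantial share of its differences, since well under 1% of the retained sites differ between two genomes. Relaxing the filter could therefore restore variation while exposing a depth bias between populations.

The simulations should not use 233,000 to 283,000, which are likely to be too small by an unknown amount. Distances should be recalculated over the sites called in each pair. Each genome's distance to a fixed panel, about equally related to all six populations, should then be plotted against depth, and diversity estimated from genomes above the point where that curve flattens. A population lacking deep genomes should be compared only at matched depth. The new autosomal diversities, divided by 1.2 × 10⁻⁸, will supply the long-term sizes.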